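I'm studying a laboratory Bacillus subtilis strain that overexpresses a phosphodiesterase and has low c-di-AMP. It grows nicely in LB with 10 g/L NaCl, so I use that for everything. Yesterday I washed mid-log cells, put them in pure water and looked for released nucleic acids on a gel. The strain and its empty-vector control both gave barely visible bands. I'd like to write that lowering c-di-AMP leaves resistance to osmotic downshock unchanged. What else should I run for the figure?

Vary the medium in which the cells finish growing before you write that. Your LB contains about 0.17 M NaCl. In low-c-di-AMP Lactococcus lactis, growth with that much salt reduces later lysis even in washed cells, and rich media can hide the defect too. Using LB for both strains could therefore make them look alike.

1. Keep your usual LB for plates and starters.
2. Dilute both strains 1:100 into usual LB, LB without NaCl, and unsalted glucose-yeast extract broth. The last contains, per liter, 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4. Keep aeration and induction constant.
3. Include rescue cultures in that broth with 0.05-0.2 M NaCl. If growth requires salt, run the main comparison with the lowest workable concentration for both strains.
4. Harvest near OD600 0.5 and repeat your assay, checking the washes for early release.

Extra release after unsalted growth that fades after salted growth would indicate masked fragility. These conditions rest on limited lactococcal evidence, so treat this as a pilot for Bacillus.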